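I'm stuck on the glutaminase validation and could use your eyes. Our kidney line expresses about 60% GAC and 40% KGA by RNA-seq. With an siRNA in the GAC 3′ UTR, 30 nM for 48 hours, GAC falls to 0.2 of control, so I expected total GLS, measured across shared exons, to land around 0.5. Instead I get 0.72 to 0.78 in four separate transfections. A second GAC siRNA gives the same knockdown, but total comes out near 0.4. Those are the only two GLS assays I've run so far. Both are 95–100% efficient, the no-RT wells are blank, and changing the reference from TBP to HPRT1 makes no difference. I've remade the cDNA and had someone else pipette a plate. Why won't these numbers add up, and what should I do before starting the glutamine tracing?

My best bet is that KGA moves, whereas your prediction assumes it stays put. An siRNA against one isoform often reproducibly raises or lowers the others, in a direction that depends on the siRNA. Residual GAC contributes 0.12, so a total of 0.75 implies KGA at about 1.6 times control. The second siRNA's 0.4 implies about 0.7 times, although a somewhat higher starting GAC fraction would also explain that one.

Run a KGA-specific qPCR on the cDNA you already have from both siRNAs. Treat a shift that recurs and exceeds control variation as real. Whether it reflects compensation or an indirect off-target effect is uncertain, but it needn't disqualify either siRNA, provided GAC falls well below KGA relative to control.

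If KGA is flat with the first siRNA, the likely cause is a lingering 5′ fragment of cleaved GAC mRNA, which your shared-exon assay would still count. Compare oligo(dT) with random-primed cDNA from the same RNA. The fragment lacks a poly(A) tail, so the excess should shrink with oligo(dT) alone.

Before tracing, blot for both isoforms at 48 and 72 hours, since protein can lag. Order two more GAC siRNAs now, try them all at 10 nM, and take forward at least two that preferentially deplete GAC protein, reporting GAC, KGA and their ratio for each. Both isoforms catalyse the same reaction, so extra KGA could mask your effect and reduced KGA could exaggerate it. A labelling change that holds whichever way KGA moves is good evidence for GAC. A CB-839 arm will show how much labelling depends on GLS overall.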